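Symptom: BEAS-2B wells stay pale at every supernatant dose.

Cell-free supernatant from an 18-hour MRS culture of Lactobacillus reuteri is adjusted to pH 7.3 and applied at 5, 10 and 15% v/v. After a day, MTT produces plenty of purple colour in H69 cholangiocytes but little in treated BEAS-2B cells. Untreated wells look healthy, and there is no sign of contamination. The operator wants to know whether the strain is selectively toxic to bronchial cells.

Likely cause: The whole series exceeds what BEAS-2B tolerates of the broth. Roughly 3% sterile MRS can cut its signal in half within 24 hours, while the same effect in H69 takes nearer 30%. This alone can look like selective killing.

What will not fix it: Further pH adjustment is unlikely to help. Adding broth controls at the existing doses will reveal the damage, but dividing by their tiny signals gives unstable ratios.

Remedy:

1. Repeat the assay with uninoculated, pH-matched MRS beside the supernatant. Keep your usual medium, seeding density and exposure time.
2. Move the range down, which is the essential change. For each material, combine 80 µL with 1,920 µL of cell medium, then make successive 1 mL plus 1 mL dilutions. Replace the medium on both lines with the resulting 4, 2, 1, 0.5, 0.25, 0.125 and 0.0625% solutions. Expect injury to BEAS-2B at the first two. For H69, also extend towards 40%.
3. Convert absorbance to percent viability using 100 × (treated − blank)/(untreated − blank).
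4. Find the highest broth dose at which each line stays near 90%. This is its working limit, possibly less than 1% for BEAS-2B. Viability of 70% or lower indicates cytotoxicity.
5. Within that limit, divide supernatant viability by the corresponding broth viability. Graph both relative to untreated wells. Overlap means that the strain has no demonstrated toxicity of its own.
6. Judge selectivity only at concentrations within both lines' limits.

If the usable dose is too low: Retain the large components on a 10 kDa filter, dilute them in RPMI and retest. This is suitable for vesicles, but small antibacterial metabolites are lost.

Caution: The quoted tolerances have a narrow evidence base, and the harmful ingredient is unknown. Establish your own limits, and repeat the titration for 48-hour exposures, when tolerance is likely to be lower.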